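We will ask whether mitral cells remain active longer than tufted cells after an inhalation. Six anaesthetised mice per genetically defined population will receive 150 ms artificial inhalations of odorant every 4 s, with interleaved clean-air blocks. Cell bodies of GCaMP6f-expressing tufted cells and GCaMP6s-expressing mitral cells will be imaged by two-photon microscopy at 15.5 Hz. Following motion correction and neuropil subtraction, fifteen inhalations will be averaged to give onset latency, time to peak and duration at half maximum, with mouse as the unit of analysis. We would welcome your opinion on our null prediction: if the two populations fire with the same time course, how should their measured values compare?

Let's give a mitral cell and a tufted cell exactly the same burst of spikes and follow what happens inside. Calcium enters each and binds the indicator. In the tufted cell, GCaMP6f brightens quickly and fades with a half-time of roughly 150 to 400 ms. In the mitral cell, GCaMP6s rises more slowly and takes roughly 0.5 to 1.5 s to fade by half. Our mitral cell is still glowing well after it has stopped firing, and the difference spans many of our 65 ms frames.

Four seconds later, the next inhalation arrives. The tufted signal has largely recovered, but the mitral signal may retain a tail that shifts its baseline. That is a smaller problem, although neither averaging nor clean-air blocks remove it.

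Could cell geometry matter too? We image only somata, so fast terminal signals are irrelevant. Larger mitral somata may clear calcium somewhat more slowly, but that is probably secondary to the severalfold difference between indicators.

So with identical firing, we should expect mitral cells to show a slightly later onset, perhaps by tens of milliseconds, a peak later by roughly 100 ms or more, and a duration at half maximum longer by hundreds of milliseconds. The null therefore looks just like our hypothesis, because indicator and cell type are completely confounded. We should use GCaMP6f in both populations, ideally with cell-attached recordings from a few cells of each to check how fluorescence follows spikes.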